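Dear student,

Something that is merely late looks just like something that will never happen, if you stop watching on the usual date.

Certain mutant mice, with deficient uterine glands and a weak progesterone response, seem beyond rescue when given the implantation signal LIF on the normal day. Their uteri simply become receptive late, and the same signal given a day afterwards lets embryos attach.

Similarly, a purified TANGO2-family protein can need hours with oxidised heme before the absorbance peak that marks binding appears. A prompt scan suggests that it cannot bind. A reducing agent hastens the peak, possibly because the protein prefers reduced heme.

Both have the ability, and both miss an appointment set for quicker cases. Now to your plan.

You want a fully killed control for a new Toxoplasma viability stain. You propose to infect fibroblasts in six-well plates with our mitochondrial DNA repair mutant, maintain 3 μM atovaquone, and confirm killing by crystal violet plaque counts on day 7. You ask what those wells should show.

Your mutant corresponds to the lagging uterus, the plaque to the absorbance peak, and day 7 to the appointment. I expect blank wells that may contain many living parasites. You would certify them dead, then blame your stain for correctly calling them alive. Unlike the mice, though, these cultures need a later reading, with the treatment date unchanged.

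Toxoplasma with this kind of defect can survive continuous atovaquone while multiplying too slowly to clear a patch within a week. Let the parasites invade for 4–5 hours, add the drug and leave it there. On days 5 and 7, search spare wells at high magnification for clusters of healthy vacuoles. Keep the scoring plates undisturbed until about day 12, a starting estimate from one lineage, and count even small plaques. If they appear, choose another way to make your killed control.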